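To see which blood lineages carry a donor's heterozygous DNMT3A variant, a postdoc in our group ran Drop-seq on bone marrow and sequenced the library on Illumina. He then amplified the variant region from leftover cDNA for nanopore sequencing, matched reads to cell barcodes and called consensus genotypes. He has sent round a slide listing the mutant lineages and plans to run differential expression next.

These reads come from cDNA amplified in a shared pool, where chimeras and tag errors may create false molecules with valid barcodes. Consensus calls can therefore overstate mutants. He should redraw the slide from strict calls, requiring each barcode and UMI pair to be present in the Illumina reads for DNMT3A. His looser calls belong only in expression comparisons within the lineages so confirmed. Unexpected carriers that persist deserve DNA testing before exclusion, the same rule that applies to the disputed mutant microglia of cortical dysplasia.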